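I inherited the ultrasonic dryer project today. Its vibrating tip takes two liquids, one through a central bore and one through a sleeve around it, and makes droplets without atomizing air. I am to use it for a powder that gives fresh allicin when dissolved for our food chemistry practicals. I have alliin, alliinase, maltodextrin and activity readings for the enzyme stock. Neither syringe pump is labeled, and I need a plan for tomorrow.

My instinct is to hide the alliinase in the bore, but where will the water linger? However the droplet is made, its middle dries last. Alliin is small enough to diffuse there and would probably be consumed before I collected the powder. Mild drying in maltodextrin barely hurts this enzyme, so early reaction is my bigger worry.

I will therefore pump alliin through the bore and alliinase through the sleeve. That preference is unproven for ultrasonic tips, so I will also swap the syringes once and compare allicin an hour after dissolving each powder.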